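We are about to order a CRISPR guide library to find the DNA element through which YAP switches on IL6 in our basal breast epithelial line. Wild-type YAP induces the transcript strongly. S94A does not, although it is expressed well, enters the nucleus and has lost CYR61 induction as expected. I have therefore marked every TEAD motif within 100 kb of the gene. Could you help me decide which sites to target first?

Your only link between IL6 and TEAD is S94A, which also impairs YAP's association with SRF. Good expression and loss of CYR61 cannot show that it is selective. In cells like yours, removing TEAD can even boost IL6, so the library might target the wrong motif.

Hold the order and deplete the expressed TEADs together, typically TEAD1, TEAD3 and TEAD4. Put vector or wild-type YAP into control, TEAD and, ideally, SRF shRNA backgrounds. Check that TEAD knockdown lowers CYR61 and ANKRD1 and leaves the cells healthy. For IL6, take YAP minus vector in each knockdown and divide by that difference in the control, watching for changed baselines.

If the TEAD ratio approaches zero and resistant TEAD restores induction, start with YAP-occupied TEAD motifs. An intermediate ratio may reflect partial dependence or leftover TEAD. If it stays around one or higher while SRF depletion removes induction, prioritize SRF sites where YAP occupancy falls after SRF knockdown. Support for the SRF mechanism is still thin, so let your own depletions choose the library.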